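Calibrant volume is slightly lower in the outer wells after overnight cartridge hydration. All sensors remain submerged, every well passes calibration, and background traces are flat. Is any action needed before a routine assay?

No, go ahead with the assay. Slight evaporation from the outer wells is normal overnight, and submerged sensors, a passed calibration and flat backgrounds show that the cartridge hydrated properly. To reduce the loss next time, keep the non-CO2 incubator humidified or wrap the cartridge edges in Parafilm.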